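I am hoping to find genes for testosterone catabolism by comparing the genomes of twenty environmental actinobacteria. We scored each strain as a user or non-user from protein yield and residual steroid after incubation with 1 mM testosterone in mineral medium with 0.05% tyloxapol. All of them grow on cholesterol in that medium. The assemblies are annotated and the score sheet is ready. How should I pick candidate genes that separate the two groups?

Verify the non-users before comparing genomes. They were scored with tyloxapol alone, and any capable strain misfiled among them will make the genes you want look irrelevant. Growth on cholesterol gives no assurance, because the same strain can need different delivery for testosterone despite its greater solubility.

First, retest every non-user without carrier and with 0.5–1.5% methyl-β-cyclodextrin, checking tolerance on a known substrate. Include strains that lack a recognizable testosterone cluster.

For each condition, subtract the protein of a matched steroid-free culture. Extract entire cultures, check for metabolites, and compute removal as 1 − (testosterone in culture ÷ testosterone in uninoculated control). Relabel a strain as a user if any condition reproducibly gives both growth and removal.

Next, try the remaining negatives with extra growth substrate under all three deliveries. Keep strains that only remove or transform testosterone in separate categories.

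Finally, rank gene families by their enrichment in users over strains with no detected activity, allowing for relatedness. No general error rate is known, so only retesting will show how many labels change.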